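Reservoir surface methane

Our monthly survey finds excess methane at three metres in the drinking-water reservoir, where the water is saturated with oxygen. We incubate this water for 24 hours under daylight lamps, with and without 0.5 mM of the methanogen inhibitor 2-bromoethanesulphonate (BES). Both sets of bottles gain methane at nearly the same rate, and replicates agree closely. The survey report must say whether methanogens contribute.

1. Record the difference only as the net BES effect. BES can itself stimulate methane production in such water, sometimes many-fold.

2. Interpret it as control − BES = eM − S, where M is methanogenesis, e is the fraction inhibited and S is stimulated production. These terms could cancel, so matching rates cannot exclude methanogens even when BES works.

3. Measure methanogen mcrA genes and transcripts in untreated bottles at the start and end, because attribution needs independent evidence. Absence, with adequate detection limits, supports a minor role.

4. Repeat every survey, because stimulation varies.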